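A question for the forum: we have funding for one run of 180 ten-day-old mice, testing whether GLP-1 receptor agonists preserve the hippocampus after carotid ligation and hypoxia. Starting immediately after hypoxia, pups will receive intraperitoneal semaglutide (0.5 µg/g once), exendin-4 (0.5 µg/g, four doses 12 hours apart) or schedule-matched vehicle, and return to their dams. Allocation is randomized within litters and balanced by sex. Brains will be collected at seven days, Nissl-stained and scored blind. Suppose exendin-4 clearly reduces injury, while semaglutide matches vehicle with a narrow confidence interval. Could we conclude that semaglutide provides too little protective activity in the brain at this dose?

Your design disposes of several explanations for a null result. Randomization within litters, sex balance and blind scoring address the main biases, a narrow interval excludes a large missed benefit, and success with exendin-4 would show that the model can detect protection. Semaglutide might enter the brain too slowly, or a single injection might wear off too soon, but those would be reasons for insufficient activity at this dose and would leave your conclusion intact.

The harder problem is that the Nissl score sums a drug's action in the brain and its effects on the rest of the pup. Your dose is about 120 nmol/kg, well above what suppresses feeding in adult mice. Ten-day-old pups have small reserves and depend on suckling for both fuel and water. Reduced intake, with dehydration or low glucose while the lesion is evolving, could worsen injury and cancel real protection. Vehicle littermates would not share that burden, and the cancellation could produce a precise null.

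Exendin-4 seems to control for this, since it acts on the same receptor at nearly the same molar dose. However, it clears much faster, so pups may recover and feed between injections, whereas albumin-bound semaglutide acts continuously through the critical first day. Both drugs can also lower body temperature, which strongly affects this injury, and they need not do so equally. How large these differences are in pups is a guess on my part, but nothing you plan to measure would exclude them.

So you could conclude that this semaglutide regimen gives no net hippocampal protection, but attributing that to weak activity in the brain risks overlooking a benefit masked by systemic harm. Since you have one run, record weight and temperature in all arms over the first 72 hours, and check glucose in a balanced subset. Your reading becomes reasonable if semaglutide pups track the exendin-4 pups on those measures, and remains unresolved if they fare worse.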